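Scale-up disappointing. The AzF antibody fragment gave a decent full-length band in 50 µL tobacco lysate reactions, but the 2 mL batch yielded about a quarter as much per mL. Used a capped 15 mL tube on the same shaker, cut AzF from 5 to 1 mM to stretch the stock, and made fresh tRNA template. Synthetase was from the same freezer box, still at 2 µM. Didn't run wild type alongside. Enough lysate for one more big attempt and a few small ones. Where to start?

Start with aeration, with the AzF cut a close second. Tobacco BY-2 lysate makes its energy through mitochondrial respiration, and 2 mL in a capped, narrow tube gets little oxygen. The new tRNA template comes third, and the synthetase is unlikely to be at fault.

Spend the small reactions on these, at 50 µL in the original vessel, and compare them on one gel:

1. Repeat the original recipe with 5 mM AzF and the old template, if any remains. If this is weak too, suspect the lysate or enzyme aliquot.
2. Use the new template with 5 mM AzF. A drop from the first reaction means the template needs repurifying and requantifying.
3. Use the new template with 1 mM AzF, matching the big batch. A drop from the second implicates AzF, while a normal yield points to the vessel.
4. Run wild type to check the lysate independently of suppression.

Load some leftover big batch too, both total and soluble, in case the product was lost to aggregation.

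For the final attempt, use the winning recipe in a shallow layer under a breathable seal, humidified and dark. The safest option is forty 50 µL reactions in the original format, pooled afterwards. Going back to 5 mM takes only about 2 mg of AzF, so I wouldn't economise there.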